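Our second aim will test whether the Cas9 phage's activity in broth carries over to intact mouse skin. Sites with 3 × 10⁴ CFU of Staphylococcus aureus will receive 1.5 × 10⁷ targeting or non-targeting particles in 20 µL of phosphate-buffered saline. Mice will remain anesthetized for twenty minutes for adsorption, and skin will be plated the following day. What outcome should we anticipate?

Reviewers commonly query the dose, but 500 particles per bacterium is already a generous excess.

My concern is that the protocol provides for entry and neglects the hours afterwards. An encoded treatment borrows its host's metabolism, which generally slows as water is lost.

These sites will be dry at about 15 minutes, before the mice even wake, and that probably hinders production of Cas9 and guide RNA. You may well see equal counts in both arms and conclude, mistakenly, that the construct cannot act on animals.

I recommend a hydrogel vehicle, so that moisture persists beyond adsorption. Combine 10 µL at 1.5 × 10⁹ particles/mL with about 40 µL of sterile gel lacking antimicrobials, after verifying that phage and strain tolerate it. Leave the layer wet, and pilot its lifetime against your broth killing time. Put the control phage in the same gel, and add a gel-only arm.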